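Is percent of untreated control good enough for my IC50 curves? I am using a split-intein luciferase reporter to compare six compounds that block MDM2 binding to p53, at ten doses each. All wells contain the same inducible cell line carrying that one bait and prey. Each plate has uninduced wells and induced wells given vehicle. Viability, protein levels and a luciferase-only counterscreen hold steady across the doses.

Yes. Extra calibration matters when you rank different pairs whose expression varies widely. There, background may rise more slowly than the product of the bait and prey tag-only signals, so dividing by it overcorrects, and you need a line fitted to non-interacting pairs.

You have one fixed pair at steady expression, so your controls already set the scale. For each plate, calculate 100 × (treated − uninduced)/(vehicle − uninduced), using the control means. Fit a four-parameter logistic curve against log concentration and read off each IC50 as usual.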